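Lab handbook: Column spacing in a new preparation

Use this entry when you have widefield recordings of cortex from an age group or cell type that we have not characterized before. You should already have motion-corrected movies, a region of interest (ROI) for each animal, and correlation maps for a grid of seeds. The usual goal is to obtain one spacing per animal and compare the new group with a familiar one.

The fitting code returns a plausible number even for a featureless map, apparently by responding to the ROI boundary. Consistency across animals offers no protection, so steps 3 and 4 matter most.

1. Inspect broadly filtered maps, passing about 0.05–3.2 mm, and graph correlation against distance. Expect recurring patches and a trough followed by a recovery if activity is modular. Avoid tight passbands, which can introduce periodicity.
2. Run the Morlet fit with k = 7, 24 orientations and 0.005 mm increments spanning the expected spacing. Average the best local wavelengths within each animal, because animals are the independent units.
3. Replace everything inside each animal's ROI with one correlation value and refit, changing nothing else. This shows what geometry alone produces. Code that subtracts the mean will erase this map, so give it a smooth, nonperiodic decay with matched noise. Never borrow a null value, since the effect has been little tested across pipelines.
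4. Test real against null wavelengths within each group, paired by animal. Record both values and the confidence interval of the difference, because the null can fall close to true biological spacings.
5. Crop clearly modular maps with the new group's ROIs. Recovering the original spacing shows that these ROIs are adequate for similar columns.
6. Compare column spacing only between groups that show repeating patches and depart from their nulls. Otherwise, you may be comparing columns with an outline. Record a failing group as "modular spacing could not be established."
7. Word a failure cautiously. Broad activity can conceal modules, true spacing can equal the null, and spontaneous activity can be modular when evoked activity does not appear so.
8. Follow up with two-photon imaging, because widefield pixels blend intermingled cells. Strong correlations both below 100 µm and at 300–400 µm indicate widespread coactivation.

The null is less important when many obvious cycles lie well inside the ROI.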